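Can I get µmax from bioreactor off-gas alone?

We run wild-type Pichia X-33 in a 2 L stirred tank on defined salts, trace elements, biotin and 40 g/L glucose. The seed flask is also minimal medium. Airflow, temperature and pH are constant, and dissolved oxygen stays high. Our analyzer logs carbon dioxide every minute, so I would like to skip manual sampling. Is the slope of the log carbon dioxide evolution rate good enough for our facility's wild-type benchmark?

**Accepted answer**

The analyzer can do the job, but change the strain or the medium first. During balanced growth, the carbon dioxide evolution rate (CER) is proportional to biomass, so the slope of ln(CER) gives the current µ. With X-33 on plain salts, that is probably below µmax. Whatever the vendor calls it, X-33 has a damaged His4 (C557G) and grows slowly when it must make its own histidine. The limitation lies in the cells, so it affects gas data just as it affects optical density.

1. **Use Y-11430 (CBS7435) for the benchmark.** It is the unmutagenized ancestor. X-33 has an altered cell wall and over 70 additional mutations handed down from GS115, and these remain after supplementation.

2. **If you also need X-33's maximum, give it L-histidine in the seed flask and the tank.** Add a filter-sterilized stock after autoclaving.

3. **Match the amount to your cell density.** At roughly 0.5 g of cells per gram of glucose, you will reach 20 g/L dry weight. The general yeast estimate of 10–15 mg per gram gives 200–300 mg/L. A typical flask dose of 40 mg/L could be gone early in the batch.

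4. **Run replicates at 0, 300 and 600 mg/L.** Include the ancestor if vessels allow, expecting little response from it.

5. **Fit ln(CER) against time.** Correct for inlet carbon dioxide, and leave out initial equilibration, lag and the approach to glucose exhaustion. Confirm the slope once against hourly OD samples.

6. **Keep the dose if doubling it brings no increase.** Otherwise, go higher and retest. If X-33 still trails the ancestor, its other mutations may be responsible.

7. **Quantify the bias as 1 − µ(without)/µ(with).** Evidence on its size is thin, so rely on your own vessels for that number.

Record the strain, histidine concentration and use of CER next to each rate.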